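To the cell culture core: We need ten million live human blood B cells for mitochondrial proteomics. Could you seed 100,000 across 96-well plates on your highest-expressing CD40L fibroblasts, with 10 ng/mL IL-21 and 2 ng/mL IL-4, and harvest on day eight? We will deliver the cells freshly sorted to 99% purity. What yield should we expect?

At that purity, overgrowth by T cells is unlikely to trouble you. Your recipe does, however, pair a maximal stimulus with a second signal, as though their benefits would add. Signals reaching the same cell can interfere, possibly because one urges division while another starts work that requires a pause.

Here those signals are CD40L and IL-4. The mechanism is untested, but in cultures with IL-21, even 1 ng/mL IL-4 can lower survival and yield, and high CD40L worsens the loss. You need a hundredfold expansion, which is about what the best cultures reach without IL-4, so expect to fall short, perhaps by half.

Since you only need cell numbers, we suggest omitting IL-4 and keeping both the strong feeders and 10 ng/mL IL-21. If you later need IL-4 for IgE switching, plentiful low-expressing feeders should give a better first week. For now, send a pilot sample so that we can count live cells on day eight before fixing the starting number.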